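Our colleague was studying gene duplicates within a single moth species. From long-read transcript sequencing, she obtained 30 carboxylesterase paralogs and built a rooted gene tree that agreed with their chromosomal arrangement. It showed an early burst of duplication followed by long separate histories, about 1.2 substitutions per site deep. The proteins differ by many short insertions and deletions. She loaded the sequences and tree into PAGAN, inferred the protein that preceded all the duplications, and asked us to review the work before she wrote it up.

Handing the best available tree to a phylogeny-aware aligner is nearly everyone's first move. Yet in a divergent, gap-rich, star-like family, even the correct guide tree can make PAGAN's root considerably worse while improving shallower ancestors. Clustal Omega shares this behavior, whereas PRANK gains at all depths. The cause is not established. Her branches represent duplications, but the aligner faces the same problem, so we recommend the following.

1. Confirm depth, branching pattern and gap frequency from a preliminary alignment. If depth nears two substitutions per site with 0.05 indels per substitution, or one with 0.125, expect no aligner to recover the root.
2. Realign with MAFFT L-INS-i (`--localpair --maxiterate 1000`) for a single alignable domain, or E-INS-i (`--genafpair --maxiterate 1000`) for several. This change matters most, since both tend to give better roots than phylogeny-aware programs. Avoid default FSA.
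3. Build a second alignment with PRANK, guided by the gene tree. If PAGAN is retained, let it make its own guide.
4. Leave the alignments untrimmed. On each, run marginal reconstruction with likelihood-based indel inference, always using the trusted gene tree.
5. Mark disagreements as uncertain, and question any ancestor much longer than its rivals or the moth proteins. Scattering homologous residues across columns seems to cost more than overmerging, probably because surplus columns become surplus residues. Measure the ancestor itself, since alignment length does not predict its length.
6. If the choice remains close, simulate families on her tree with plausible indel rates and run each pipeline. Align each inferred root to the true one and calculate accuracy = 1 − (extra residues + missing residues + mismatches) / pairwise alignment length. Score the root separately, because averaging over nodes conceals its errors.

These preferences come from idealized simulations, so the last step is especially useful if her tree is unbalanced.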